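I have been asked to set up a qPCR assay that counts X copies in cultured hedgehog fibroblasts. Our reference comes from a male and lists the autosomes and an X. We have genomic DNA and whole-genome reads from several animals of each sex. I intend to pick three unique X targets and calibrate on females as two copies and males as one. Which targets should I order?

Copy-number signals come from the DNA an animal carries, whatever the reference calls it. The tree shrew assembly lists no Y, yet over a megabase of its X is missing from females, probably because it is misassembled Y. My hedgehog labels are therefore provisional.

I'll calculate female-to-male DNA depth in windows around each target, scaling every animal to its autosomes and keeping zeros. Below about 0.3, my starting cutoff, I have candidate Y to confirm by male-specific PCR. Merely clearing that cutoff won't exclude Y, so I'll order targets that sit near two.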